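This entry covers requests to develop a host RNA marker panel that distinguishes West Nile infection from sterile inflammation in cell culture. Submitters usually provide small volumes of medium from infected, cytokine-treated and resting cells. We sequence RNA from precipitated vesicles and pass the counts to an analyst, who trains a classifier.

1. Supplement all clarified media with RNase A (1 U/mL), because the classifier could otherwise learn RNA from co-precipitated virions. Uniform handling keeps it from learning processing differences.
2. Next, warm them to 56°C for one hour. Virions rupture while surviving vesicles shield their RNA. Without the enzyme, viral traces persist.
3. Centrifuge (3,000 × g, 15 minutes, 4°C) to discard denatured protein, then precipitate the supernatant.
4. Require intact vesicles and negative plaque and viral RT-PCR results before sequencing, because validation is limited and noninfectious pellets can still contain viral RNA.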